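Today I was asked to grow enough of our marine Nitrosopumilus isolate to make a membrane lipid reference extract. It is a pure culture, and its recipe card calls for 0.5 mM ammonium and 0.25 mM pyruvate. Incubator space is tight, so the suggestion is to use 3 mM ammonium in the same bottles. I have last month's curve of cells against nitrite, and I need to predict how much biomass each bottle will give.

Six times the ammonium means more peroxide, and the pyruvate that removes it gets consumed. If I leave pyruvate alone, growth could end while nitrite keeps building, and my old curve would overstate the biomass. I will therefore set pyruvate to at least half the molar ammonium, which is 1.5 mM here. That proportion is borrowed from N. viennensis and is unproven for this isolate, so I will count cells both early and late. Should the counts flatten as nitrite rises, I will replenish pyruvate, recount and size the harvest from the measured density.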